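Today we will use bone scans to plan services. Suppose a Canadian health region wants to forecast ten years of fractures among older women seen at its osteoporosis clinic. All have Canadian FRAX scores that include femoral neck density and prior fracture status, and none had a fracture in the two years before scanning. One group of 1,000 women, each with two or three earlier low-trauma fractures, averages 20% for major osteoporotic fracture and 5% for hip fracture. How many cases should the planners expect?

Every woman in that group has fractured more than once, and FRAX was never told. It accepts only yes or no, and the extra risk that comes with repeated or vertebral fractures persists after bone density is accounted for. Simply adding up the scores predicts 200 women with a major fracture and 50 with a broken hip, which would leave you short of capacity.

So first verify the histories, counting distinct, clinically diagnosed low-trauma breaks anywhere except the skull, neck, hands, ankles and feet. Where there are at least two, take 1.3 times the major fracture probability and 1.7 times the hip probability. Now add them up, and you expect about 260 and 85.

What about the clinic's other women? One clinical vertebral fracture calls for 1.3 on major fracture risk alone. One fracture elsewhere, the hip included, calls for no change, and nobody receives the 1.3 twice.

Give the planners a range, because the hip factor is rough, and compare the forecast with the region's own follow-up records where they exist.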